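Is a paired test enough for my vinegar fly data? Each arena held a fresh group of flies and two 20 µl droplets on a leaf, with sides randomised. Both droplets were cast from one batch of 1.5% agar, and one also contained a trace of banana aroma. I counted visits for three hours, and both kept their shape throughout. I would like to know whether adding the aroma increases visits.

Flies will investigate a moist, raised droplet even when it offers no food. That causes trouble when a gel or paste is compared with water, because the bait can collect many more visits simply by being that kind of object. In such a design, one needs a lasting agar blank, plus an agar-water comparison to gauge the response to it.

Your two droplets, however, were made from the same gel, at the same volume, and both lasted. Whatever appeal the gel has is present on both sides, leaving the aroma as the systematic difference. Go ahead with the paired test. You need no extra control to answer this question.

For each arena, subtract visits to the unscented droplet from visits to the scented one. If those differences are reasonably close to normal, calculate t = mean difference/(SD/√n), with n − 1 degrees of freedom, where n is the number of arenas. Otherwise, use a paired permutation test. Report the effect with its confidence interval. A clear positive difference means that the aroma increased visits at close range under your conditions.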